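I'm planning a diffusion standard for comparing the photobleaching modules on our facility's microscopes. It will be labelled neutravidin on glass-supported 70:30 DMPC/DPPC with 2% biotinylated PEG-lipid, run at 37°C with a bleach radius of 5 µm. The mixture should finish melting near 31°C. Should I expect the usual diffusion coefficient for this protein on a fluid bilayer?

You're taking a property of the starting material and assigning it to the finished assembly, with only a few degrees to spare. Anything that near a change of state may be tipped over by what you attach to it.

Your 31°C belongs to the lipids alone. This mixture looks uniform at 37°C when bare, but binding neutravidin produces domains smaller than 300 nm. They appear to be gel, though nobody knows how they arise. Your microscopes won't resolve them, and the anchors will detour through the surrounding fluid. So expect a smooth image and complete recovery, but a coefficient roughly 15% below the fully fluid value. You could easily blame that shortfall on the instruments.

Before adopting the standard, take atomic force microscope images at 37°C, about 3 µm across, before and an hour after adding your usual amount of neutravidin. Then, on a single microscope, bleach your mixture alongside a DMPC reference with the same glass, anchor fraction, protein loading and temperature. For a brief, uniform circular bleach, use D = 0.224w²/t, with w the radius and t the recovery half-time. Include 80:20 and 90:10 to find where D levels off, and make your standard from a composition well inside that plateau.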